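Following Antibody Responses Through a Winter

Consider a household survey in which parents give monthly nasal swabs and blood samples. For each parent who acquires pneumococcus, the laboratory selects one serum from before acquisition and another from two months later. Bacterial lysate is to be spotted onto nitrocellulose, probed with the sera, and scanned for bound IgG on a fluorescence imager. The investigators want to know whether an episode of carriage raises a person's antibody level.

The customary antigen is a lysate of mid-log broth culture, but it can underrepresent what a carrier's immune system has encountered. Pneumococci colonize as aggregates and biofilms, with a different mix of proteins. A real rise can therefore look flat, whichever instrument reads it.

Spot biofilm lysate beside broth lysate on every membrane. First confirm by crystal violet staining that the strain forms substantial biofilms, since a poor former adds little signal. Collect the washed adherent layer from a 24-hour static dish, and harvest the same strain from broth at an optical density of 0.3–0.5. Lyse both identically and apply equal protein with matched detergent.

Probe with both sera from each parent at an unsaturated dilution, alongside negative controls. Report the change on each antigen, plus each serum's background-corrected biofilm-to-broth ratio unless the broth spot is near background. Do not conclude that antibodies failed to rise until both antigens have been examined.

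Support for this approach is limited and concerns mainly IgG, so pilot the membrane format with known carrier sera.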